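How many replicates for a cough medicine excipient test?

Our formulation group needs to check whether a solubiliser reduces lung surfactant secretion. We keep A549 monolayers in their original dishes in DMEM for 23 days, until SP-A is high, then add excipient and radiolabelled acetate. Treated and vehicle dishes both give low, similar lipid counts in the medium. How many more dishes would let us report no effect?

Change the harvest day before adding replicates, because your controls may have little secretion left to inhibit. Left unsplit in DMEM, A549 cells secrete best per unit protein after roughly a week. By your stage, respiration is much reduced, phosphatidylglycerol synthesis is nearly exhausted, and perhaps a third of the cells are dead or dying. SP-A climbs again during this decline, so it cannot tell you that a dish is ready.

Start over with 200,000 cells per 90 mm dish in low-glucose DMEM plus 10% serum. On day 5, apply excipient or vehicle in serum-free medium containing 0.5 µCi/mL carbon-14 acetate. Collect on day 7 and compare (extracted lipid counts/mL × mL of medium) ÷ cell protein.

Include nonradioactive wells for annexin V and propidium iodide, since leakage from injured cells could mask inhibition. The late deterioration is better established than the best day, which you can check with vehicle dishes on days 4, 7 and 10. Use the variation among those younger controls to set your replicate number.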